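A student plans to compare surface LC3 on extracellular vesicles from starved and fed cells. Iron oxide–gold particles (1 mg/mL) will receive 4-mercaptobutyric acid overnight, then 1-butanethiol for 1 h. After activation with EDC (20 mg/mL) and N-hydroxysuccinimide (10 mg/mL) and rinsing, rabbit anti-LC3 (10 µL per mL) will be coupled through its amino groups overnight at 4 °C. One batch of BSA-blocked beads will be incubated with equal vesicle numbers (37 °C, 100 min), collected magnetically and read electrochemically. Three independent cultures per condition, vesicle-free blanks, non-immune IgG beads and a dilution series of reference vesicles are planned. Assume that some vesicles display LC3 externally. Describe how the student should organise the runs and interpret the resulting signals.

This coupling chemistry is best established on clean gold and purified proteins. It relies on accessible gold, exposed carboxyl groups and antibody amines without much competition. Gold on iron oxide still binds thiols, and although four-carbon chains form less orderly layers than long ones, antibody attachment does not require a perfect monolayer.

Butanethiol could displace some of the acid or make the surface stickier. However, it would have to remove most of the acid to prevent coupling, since each antibody covers many thiol sites. That is unlikely in an hour, and the chains are too similar in length for it to bury the carboxyls. BSA should limit sticking, and the IgG beads will measure what remains. Rinsing away EDC before adding antibody also avoids extensive antibody cross-linking.

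The other requirement is a suitable antibody stock. Tris or glycine would be diluted a hundredfold, whereas abundant carrier protein would compete at the same ratio regardless of dilution. The label will settle this, and the reference series will reveal poor capture. Using one bead batch means that modest coupling losses affect both conditions alike.

The plan can go ahead. The student should first run the reference series and choose a vesicle input within its responsive range. Each run should then contain fed and starved samples in mixed order, blanks, standards and matching IgG-bead samples, with constant bead amounts, washes and timing. Each culture's anti-LC3 response should be corrected for its IgG background and expressed in reference-vesicle equivalents, using the calibration curve rather than raw current ratios.

A consistently greater specific response after starvation would mean more accessible surface LC3 per equal number of vesicles. It would not distinguish more LC3-positive vesicles from more LC3 on each, or measure total release per cell. Similar responses within range would mean no detectable change, while responses at the IgG level would be below detection.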